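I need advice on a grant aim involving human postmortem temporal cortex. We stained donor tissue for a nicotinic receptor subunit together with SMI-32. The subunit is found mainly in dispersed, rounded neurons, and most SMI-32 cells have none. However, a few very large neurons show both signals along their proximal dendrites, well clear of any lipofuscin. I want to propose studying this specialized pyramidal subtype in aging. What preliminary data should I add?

Add evidence that the cells are pyramidal before building an aim around them. In macaques, SMI-32 also stains occasional large multipolar neurons that are probably interneurons. Selecting for a receptor found mainly in interneurons could pick out precisely those exceptions, however reliable SMI-32 is overall. The observation is qualitative, and you will need to test whether it extends to your donors.

Two results matter most. Reconstruct the cells from confocal stacks to see whether each has a pyramidal body with one main dendrite climbing toward the pia, or several equal dendrites spreading outward. Next, costain the same blocks for the subunit and neurogranin. Keep your receptor staining conditions, and make sure the very large cells still appear, or absent overlap will mean little.

If both results favor pyramidal identity, keep the aim. If both oppose it, recast it around multipolar neurons that are probably interneurons, and try GAD67 and parvalbumin staining. Mixed findings stay unresolved. Meanwhile, the draft should say only "large SMI-32-positive neurons of undetermined type."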